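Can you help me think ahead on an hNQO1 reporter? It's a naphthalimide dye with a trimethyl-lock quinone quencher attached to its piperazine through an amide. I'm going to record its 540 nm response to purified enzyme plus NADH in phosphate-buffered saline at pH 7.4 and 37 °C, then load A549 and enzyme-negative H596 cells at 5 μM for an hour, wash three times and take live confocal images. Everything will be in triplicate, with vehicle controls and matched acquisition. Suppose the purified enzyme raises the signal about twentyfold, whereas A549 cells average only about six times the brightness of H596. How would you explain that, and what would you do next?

The attached quinone keeps the naphthalimide dim by accepting an electron from the excited dye. When NQO1 reduces it, the resulting hydroquinone cyclizes and cleaves the amide, releasing the bright piperazinyl dye. In a cuvette, you compare converted probe with intact probe against very little background. In cells, brightness also depends on uptake, conversion within the hour, retention through washing and autofluorescence.

Your two ratios therefore measure different things, and sixfold in cells is entirely compatible with twentyfold in solution. H596 cells contribute autofluorescence, residual emission from intact probe and perhaps a little reduction by other enzymes, while A549 cells may leave some probe unconverted or lose some product. A small background is enough to compress the ratio. For illustration, probe signals of 20 and 1 become 22 and 3 when two units of background are added to each, which is about sevenfold.

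You might wonder whether acidic compartments switch the probe on or suppress its response. The linking nitrogen in the intact probe is an amide and will not protonate at cellular pH, and a tertiary amide will not hydrolyse appreciably in an hour even at a lysosomal pH of 4.5 to 5. The released dye can become brighter when protonated, but it must first be cleaved. NQO1 also works mainly in the near-neutral cytosol, and both lines have the same kinds of compartments, so pH does not undermine the comparison.

Next, subtract each line's vehicle-only intensity and recalculate the ratio for each replicate. It should rise if those figures included background. Then image A549 cells with an NQO1 inhibitor such as dicoumarol or ES936, which should bring them down toward H596 and tie the contrast directly to the enzyme. Report the twentyfold enzymatic enhancement and the cellular contrast separately, as both are what you would expect from a working reporter.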